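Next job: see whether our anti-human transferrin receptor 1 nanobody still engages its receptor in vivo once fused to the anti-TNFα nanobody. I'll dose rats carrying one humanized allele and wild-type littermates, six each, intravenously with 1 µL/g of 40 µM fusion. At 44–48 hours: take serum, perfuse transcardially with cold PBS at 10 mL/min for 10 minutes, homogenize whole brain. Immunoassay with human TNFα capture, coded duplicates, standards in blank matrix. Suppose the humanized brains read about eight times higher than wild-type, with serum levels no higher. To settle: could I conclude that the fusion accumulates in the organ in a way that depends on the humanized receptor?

Both groups get the same 40 nmol/kg, and TNFα capture detects fusion carrying a working anti-TNFα arm. Leftover blood can't explain an eightfold gap, since perfusion is identical and humanized serum levels are no higher. Could the signal be fusion bound to vessel walls or held inside endothelium? Much of it could, because perfusion won't clear that pool. But those vessels are part of the brain, and retention there is itself receptor engagement. The distinction would matter for claiming delivery across the blood–brain barrier, which I'm not asking here. So yes, the fusion accumulates in brain in a humanized-receptor-dependent way, indicating that the nanobody still engages its target in vivo.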